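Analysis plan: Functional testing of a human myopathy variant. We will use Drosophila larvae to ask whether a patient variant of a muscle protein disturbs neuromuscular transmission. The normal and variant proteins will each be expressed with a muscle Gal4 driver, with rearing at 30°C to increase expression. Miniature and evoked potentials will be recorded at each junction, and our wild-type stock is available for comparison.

These recordings will reflect the driver and heat as well as the human protein. The driver alone can shrink miniatures by roughly a third and raise release by half, so apparently wild-type release may conceal lost compensation. Because evidence is limited, we will measure this offset in co-reared driver heterozygotes and wild type. We will calculate quantal content as mean evoked divided by mean miniature amplitude and test both proteins against the driver control, without also requiring a difference from wild type. Release defects will be retested at 25°C with expression verified.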